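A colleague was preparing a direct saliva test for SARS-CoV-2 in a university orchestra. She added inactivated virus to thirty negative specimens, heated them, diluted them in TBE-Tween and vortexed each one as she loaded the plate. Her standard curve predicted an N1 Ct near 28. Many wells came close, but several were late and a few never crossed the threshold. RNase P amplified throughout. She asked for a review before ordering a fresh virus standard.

Vortexing just before pipetting is the usual way to get a representative aliquot, but in unextracted saliva it also lifts particles that probably inhibit the reaction. The apparent loss can exceed a hundredfold. Since many wells behaved as predicted, she should examine the transfer step before replacing the standard.

1. She should spike a few dozen negative salivas with inactivated virus at about a million genome copies per mL before processing. Donors must stay separate, since pooling conceals the troublesome specimens.
2. She should heat the closed tubes at 95 °C for 30 minutes, cool them, add an equal volume of 2× TBE-Tween and mix.
3. For comparison, she should load replicate wells from the freshly mixed tubes, using 5 µL of sample and 15 µL of master mix.
4. **She should then leave the tubes upright at room temperature for five minutes or longer and load matching wells from the top layer only.** The tip must stay above the sediment, with no flicking or remixing between wells. A disturbed tube needs another rest.
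5. Using a cutoff based on her own standard curve and detection limit, she should compare detection rates and calculate each delay as observed Ct minus expected Ct. At full efficiency, apparent fold loss is 2 raised to the delay, so five cycles means 32-fold.

This comparison matters because support for settling is limited and results vary among laboratories. If it helps in her hands, every screening sample should be loaded that way. Any additional primer set, or a spin in place of the wait, needs its own check in saliva.

Some specimens will probably still lose viral signal despite normal RNase P and an ordinary appearance. During screening, a separately spiked aliquot is a better check. A failed spike or a negative from someone who seems infected calls for RNA extraction or a swab, since further dilution or heating cannot be trusted.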